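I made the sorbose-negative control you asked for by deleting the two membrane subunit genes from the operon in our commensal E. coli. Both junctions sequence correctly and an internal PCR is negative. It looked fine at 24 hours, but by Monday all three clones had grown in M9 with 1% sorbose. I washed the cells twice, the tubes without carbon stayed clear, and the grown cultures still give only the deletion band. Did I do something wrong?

No, it doesn't sound as though you did. Your checks support a clean deletion and argue against carryover or parent contamination. Phosphotransferase systems (PTSs) overlap in specificity, so my best bet is that sorbose enters slowly through another one, perhaps the related mannose PTS or the fructose PTS, and feeds the catabolic enzymes you left intact. A weekend also allows selection of mutants with better uptake. Less likely is a usable impurity in the sorbose, which would give early growth that plateaus low.

To distinguish these, streak out the grown cultures and put single colonies into fresh M9 with filter-sterilised sorbose, alongside the original clones and parent. Start at an OD600 of about 0.01 and read daily for three days. The same long lag suggests slow background uptake, while much faster growth suggests selected mutants. Include K-12, which is naturally sorbose-negative, choosing a prototroph such as MG1655. If that grows too, try another sorbose lot.

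For a dependable control, I'd delete sorE, the sorbose-1-phosphate reductase gene, in frame, or remove the whole sor operon, so that another way in no longer helps. Check it for the full length of the experiment and at least 72 hours, with glucose as a positive control. Also compare its growth in broth with and without sorbose. Sorbose can inhibit a blocked strain, particularly a sorE mutant, possibly because sugar phosphate accumulates, and that would exaggerate the parent's advantage. If so, try less sorbose or report the sensitivity separately.

Meanwhile, your original clones may serve for a fixed 24-hour readout in M9, but always start them from stocks that have never seen sorbose.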